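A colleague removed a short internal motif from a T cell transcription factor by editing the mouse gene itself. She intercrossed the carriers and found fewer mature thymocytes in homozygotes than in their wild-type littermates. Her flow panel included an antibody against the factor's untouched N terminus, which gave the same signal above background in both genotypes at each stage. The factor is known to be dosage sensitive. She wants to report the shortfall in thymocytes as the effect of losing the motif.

Her comparison is sound. Homozygotes can understate a defect when the deletion raises the factor's abundance, as may happen if the missing region helped repress its own gene. Two or three times as much weakened protein can partly cover for lost activity, and mice carrying the deletion over a null allele are then needed to approach normal dosage. Here, however, staining of a retained region shows normal amounts in stage-matched cells, so there is no surplus to soften the phenotype. She should go ahead and report homozygotes against wild type.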